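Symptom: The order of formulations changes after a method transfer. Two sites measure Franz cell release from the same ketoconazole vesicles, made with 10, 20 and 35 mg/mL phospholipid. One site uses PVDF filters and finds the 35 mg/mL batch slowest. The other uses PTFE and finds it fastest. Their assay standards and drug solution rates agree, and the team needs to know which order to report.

Likely cause: Vesicles may be associating with one filter, imitating sustained release. This can depend on lipid content, so matching solution rates do not clear either material.

Action:

1. At one site, test all three batches on both filters, with equal pore sizes and roughly six replicates. The 35 mg/mL batch is essential. Include equally concentrated drug in the vesicles' solvent.
2. Soak filters in receptor medium beforehand, and collect samples for about eight hours.
3. Regress the linear part of sampling-corrected cumulative release per area on √time. Record the slope as rate and the squared x-intercept as lag.
4. Snip up each spent filter, sonicate for 15 minutes in ethanol and quantify ketoconazole.
5. Put confidence intervals on each batch's PVDF/PTFE rate ratio. A ratio that depends on composition confirms a filter effect.

Decision: Abandon a filter showing slower release together with longer lag and greater retention. Report results from one with little retention and brief lags for every batch. Never break the tie by the larger solution-to-vesicle gap, which the fault itself can widen.

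Caution: No universal cutoffs are established. The faster filter could be passing vesicles, so test its receptor fluid for lipid.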